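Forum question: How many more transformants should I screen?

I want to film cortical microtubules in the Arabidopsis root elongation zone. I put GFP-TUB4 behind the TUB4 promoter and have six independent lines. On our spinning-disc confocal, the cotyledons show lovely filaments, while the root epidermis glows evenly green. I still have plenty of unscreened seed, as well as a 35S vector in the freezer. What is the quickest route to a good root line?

Best answer: It would be a mistake to conclude that your insertions are unlucky or that these cells lack microtubules. Wild-type GFP-TUB4 enters shoot microtubules but stays cytosolic in roots, so further screening is unlikely to help. Driving it from 35S costs you seedling growth and survival.

Change tubulin's Thr166 to alanine, counting from its own initiator methionine. T166A strongly promotes root incorporation, probably by preventing phosphorylation there, although that is unproven in plants. Keep GFP at the N-terminus of the full-length cDNA, behind about 1.5 kb of native promoter.

Screen the elongation zone in about ten new lines, beside an existing line, for sharp filaments over a dim background. Count filaments crossing a line drawn across each cell, divide by its length, and confirm that the peaks match anti-tubulin staining.

The evidence for normal growth is only qualitative, so compare root elongation, skewing and cell-file twisting with untransformed seedlings. Check against an independent marker before taking catastrophe or shrinkage rates from your films.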